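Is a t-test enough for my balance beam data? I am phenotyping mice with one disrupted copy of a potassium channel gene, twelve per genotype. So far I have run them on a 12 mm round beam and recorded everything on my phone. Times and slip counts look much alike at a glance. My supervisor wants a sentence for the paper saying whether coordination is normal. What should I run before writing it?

Rewatch the videos first and note how each mouse got across. One that struggles to walk can sometimes shuffle over on its stomach in a perfectly ordinary time. It may plausibly slip less while hugging the beam, too. A t-test on times only addresses speed.

Here is what I would do.

1. Fix your definitions and have someone unaware of genotype sort every trial. Belly off the beam with feet stepping on top is a walk. Belly dragging or gripping the sides is a crawl. Falling, jumping or needing rescue after a slip is a fail. This step matters most.

2. Add 10, 8 and 6 mm beams, confirming in controls that the set runs from easy to hard. Your 12 mm may be too forgiving. Some deficits show only at middling diameters and others only at the smallest. Give two days of practice, then record three trials per beam, working downward in size, with the underside and back legs in shot.

3. For each mouse and beam, divide walks by attempts, leaving fails in the total. Make a two-by-two table of genotype against whether the mouse mostly walked, and run Fisher's exact test per beam at 0.05/4. Your sample size is the number of mice.

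4. Take times and hindlimb slips from the middle 70 cm and show them for both walks and crawls. Dropping crawls can drop the very animals you are looking for.

5. If mutants crawl more, see whether they are heavier or weaker on a hanging wire. Then look for short steps, altered limb coordination or uneven timing on a horizontal ladder.

Write "no impairment detected" only if style, fails, slips and times all match reasonably well on demanding beams. Bear in mind that fast crawling hiding a deficit is known from one line, and other labs' results are mixed. Plot your crawl times beside your walk times for each beam to see whether it applies.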